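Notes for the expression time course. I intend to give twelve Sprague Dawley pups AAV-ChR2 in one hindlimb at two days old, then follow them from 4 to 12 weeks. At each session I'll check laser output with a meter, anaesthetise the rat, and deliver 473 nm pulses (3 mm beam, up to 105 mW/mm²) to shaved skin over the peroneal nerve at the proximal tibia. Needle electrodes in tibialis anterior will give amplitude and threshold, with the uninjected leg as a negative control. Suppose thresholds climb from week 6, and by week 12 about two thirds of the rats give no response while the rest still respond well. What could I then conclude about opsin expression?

The first thing your light meets is skin, which thickens as the rat grows, and the meter cannot tell you what reaches the nerve. Blue light is strongly attenuated, and an extra half millimetre might cost roughly two- to threefold, enough to contribute to rising thresholds. However, the peroneal nerve remains superficial at this site, and all your rats are growing. To silence two thirds at full power while leaving the others responding well, the tissue would have to differ considerably between animals, or the failures would have to have been marginal from the start. Growth should mainly weaken responses across the group, so it is a poor sole explanation for that split. Your early thresholds, and whether failures are simply the heavy males, will help check this.

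The repeated handling is less concerning. Shaving, needles and brief light pulses can cause local irritation, and anaesthesia can cool a limb, but these are unlikely to abolish a directly evoked muscle response persistently in only some rats.

The opsin itself also does more than conduct ions. It is a foreign protein, and an immune response could remove the neurons making it, with timing that varies between animals. That would be a real loss of ChR2-bearing axons, but your recording would look the same as if healthy neurons had stopped expressing it. The uninjected leg cannot separate these possibilities.

You could reasonably conclude that functional ChR2 expression in this motor pathway is not durable, most likely declining from about week 6 and falling below your detection limit in about two thirds of rats by week 12. You could not claim that expression is zero or name the cause. At the final session, illuminate the exposed nerve, stimulate it electrically and take sections to confirm the loss and distinguish silencing from axon death.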